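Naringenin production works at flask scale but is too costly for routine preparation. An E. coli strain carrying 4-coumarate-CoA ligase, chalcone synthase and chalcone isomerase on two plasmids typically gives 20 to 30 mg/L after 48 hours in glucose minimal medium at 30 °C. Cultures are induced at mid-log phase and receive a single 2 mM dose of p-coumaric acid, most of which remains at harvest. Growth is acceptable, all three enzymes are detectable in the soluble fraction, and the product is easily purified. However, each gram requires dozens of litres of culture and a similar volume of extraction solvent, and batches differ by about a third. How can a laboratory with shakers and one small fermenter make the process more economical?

Raise the titre by increasing malonyl-CoA supply before scaling up. Each naringenin needs three malonyl-CoA, and leftover coumarate despite soluble enzymes points to that shortage.

I would add matB and matC from Rhizobium trifolii and feed about 2 g/L sodium malonate. To check the diagnosis first, add 50 to 100 µM cerulenin to one flask at induction. A clear increase supports it, although cerulenin is too expensive for routine use. Moderate acetyl-CoA carboxylase expression or CRISPRi against fabF are alternatives that avoid buying malonate. If extra supply does little, increase chalcone synthase expression relative to the ligase.

Add coumarate in 0.5 mM portions as it is consumed, then move the best strain into glucose-limited fed-batch at 30 °C, pH 7 and 30% dissolved oxygen, inducing around OD 10 to 15. Reaching 200 mg/L would cut the volume to five litres per gram. Frozen single-use seed aliquots and a fixed induction OD should reduce variation.

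You can save solvent immediately by capturing product from clarified broth on about 20 g/L of reusable XAD-16 resin and eluting with ethanol. Check the pellet for product before discarding it.

If you only need ordinary unlabelled naringenin, buying it will almost certainly be cheaper, although it is usually sold as the racemate.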